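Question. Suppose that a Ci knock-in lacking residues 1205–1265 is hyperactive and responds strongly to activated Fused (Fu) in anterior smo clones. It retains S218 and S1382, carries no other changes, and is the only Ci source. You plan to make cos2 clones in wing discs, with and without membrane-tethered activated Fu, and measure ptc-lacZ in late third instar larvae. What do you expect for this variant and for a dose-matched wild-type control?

Model answer. The question asks us to carry a response over to cells that lack one member of the pathway, using a protein that is itself incomplete. A component known as a brake may have other jobs, and an altered protein can depend on these when the normal one does not. Two changes that are each tolerated may therefore behave quite differently together.

Here the cells lack Cos2, and the deletion takes out the Fu site S1230. Reasoning from the retained sites and the strong response in smo clones would predict a rise, and would overestimate activity.

The actual direction has to be known from experiment. Without Cos2, Fu roughly doubles the activity of intact Ci, but fails to stimulate variants missing a site cluster, even hyperactive ones. It often lowers their activity by a third to two-thirds. Cos2 probably helps Fu work through an incomplete set of sites, but the inhibition is unexplained and the evidence is limited.

I therefore expect wild type to rise and the deletion to fall, or at best stay level. I would express Fu in smo and smo cos2 clones side by side, subtract the matching baseline without Fu from each, and test the differences in both directions.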